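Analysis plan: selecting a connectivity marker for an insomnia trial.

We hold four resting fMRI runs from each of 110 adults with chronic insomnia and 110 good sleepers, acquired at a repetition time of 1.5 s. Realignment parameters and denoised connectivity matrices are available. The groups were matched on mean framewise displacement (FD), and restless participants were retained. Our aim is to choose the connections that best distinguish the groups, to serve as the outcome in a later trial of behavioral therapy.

Before ranking connections, we will adjust for the pattern of head movement. Equal means can conceal differences in spikiness, spectrum and persistence, so the chosen outcome could otherwise reflect fidgeting.

Each run's FD trace will supply twelve features:

- Its distribution will give the mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale.
- A maximal overlap wavelet transform will give the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
- MATLAB's wfbmesti will give three Hurst estimates of persistence.

We will average features across runs, standardize across participants, extract principal components and verify loadings across split halves. Groups will be compared on features and components.

Starting with five, we will regress components out of connectivity, adding more until partial least squares with permutations no longer predicts the residuals from the features.

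Connections will be ranked using those covariates, with results adjusted only for mean FD reported alongside. Adjustment may remove real insomnia effects, and surviving candidates could still reflect breathing or global signal.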